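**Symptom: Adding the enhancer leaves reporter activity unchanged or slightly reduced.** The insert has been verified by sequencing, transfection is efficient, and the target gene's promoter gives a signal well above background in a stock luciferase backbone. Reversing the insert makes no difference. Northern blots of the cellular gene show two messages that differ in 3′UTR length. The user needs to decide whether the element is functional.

**Possible cause:** The backbone's SV40 polyadenylation site already processes almost every transcript, masking enhancers that assist cleavage at weaker sites. Few such cases are documented, so test it directly.

**Remedy:** Keep the native promoter. Substitute the gene's proximal site (about 100 bp, with both flanking processing elements) for the whole SV40 site. Assay both versions with and without enhancer at equal molarity. A gain confined to the proximal version suggests improved processing, which reduced read-through should confirm. Then perturb the chromosomal enhancer and follow isoform proportions as well as total message.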